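Dear student,

Can preparing a cell change what it does? Cotton seedlings given reporter genes by Agrobacterium switch on wound-responsive genes, especially with stronger strains or the surfactant Silwet. A promoter's apparently normal activity may therefore partly reflect the inoculation, unless a wound marker is checked.

Primary blood vessel cells often express plasmids poorly, probably because they detect foreign DNA and suppress it. Briefly inhibiting that defence improves expression. In both cases, a reaction to the procedure looks like a property of the material.

Now to your proposal.

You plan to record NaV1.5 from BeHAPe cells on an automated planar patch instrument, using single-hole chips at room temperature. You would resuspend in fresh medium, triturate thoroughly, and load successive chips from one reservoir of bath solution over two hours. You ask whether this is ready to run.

Not yet. Dispersal is your inoculation, and sealing is your readout. I suspect you would lose wells and blame the line. Unlike the vessel cells, these have no established inhibitor, so reduce the provocation.

In manual patching, fresh medium and shear make BeHAPe cells bleb, which can prevent seals. Prepare filtered conditioned medium from a culture kept a week past confluence. Lift with Versene a day ahead, disperse through 10 µm mesh with little pipetting, and plate in that medium. Your instrument needs a second lift, which is untested, so pilot it equally gently, inspect for blebs, and use each batch within about 30 minutes in bath.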